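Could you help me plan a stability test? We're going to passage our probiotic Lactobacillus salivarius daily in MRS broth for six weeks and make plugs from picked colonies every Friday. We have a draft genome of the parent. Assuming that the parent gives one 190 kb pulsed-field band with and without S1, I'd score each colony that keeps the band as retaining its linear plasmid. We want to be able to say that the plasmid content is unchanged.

Establish what the parent's band contains before you start. It could include a circle that leaves the well only after S1 and joins a similarly sized plasmid. A colony could lose that circle and keep the band in both lanes.

1. List candidate replicons from the draft, especially unplaced contigs with replication genes. Verify suspected circles by outward PCR and sequencing across the junction.

2. Make a specific probe for each, checking for cross-hybridization.

3. Blot equally loaded untreated and S1 lanes, keeping the wells on. A signal that travels from the well to another plasmid's band means that you have two to monitor. Fix the baseline count when blots and assembly agree.

4. Hold back the word "linear", as circles can also band untreated. Digest parental DNA at a single site far from the putative ends. One full-length fragment indicates a circle, and two shorter fragments indicate a linear plasmid, even if your probe detects only one.

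5. Probe the Friday samples as in step 3, and score retention separately for each plasmid. Record a colony as retaining the full set only when every parental plasmid is detected.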